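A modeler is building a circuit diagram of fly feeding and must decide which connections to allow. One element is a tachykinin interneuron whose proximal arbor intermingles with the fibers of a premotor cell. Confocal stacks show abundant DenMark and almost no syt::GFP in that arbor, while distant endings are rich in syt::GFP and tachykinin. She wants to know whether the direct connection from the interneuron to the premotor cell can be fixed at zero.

A vesicle reporter's brightness sums contributions from every pool it enters. As a rough description, background-subtracted signal is S = aD + bC, where D and C are the local amounts of dense-core and clear vesicles, and a and b are their labeling efficiencies.

In peptidergic neurons, syt::GFP can have a large a and a small b. At the distant endings D is high, so S is high whatever b may be. Those endings therefore cannot calibrate b. In a peptide-poor arbor, S reduces to about bC, which can be tiny even when clear vesicles are present. Darkness does not imply C = 0, yet deleting the connection assumes it does.

Two unknown pools require additional measurements. Stain for tachykinin to locate D, and image nsyb::GFP in single-cell clones to seek C. Peptide-free nsyb::GFP puncta within the DenMark territory suggest local output.

These preferences are inferred from staining in one cell class, so verify by serial-section immunogold electron microscopy, seeking clustered clear vesicles opposite a postsynaptic thickening. The partner must also be identified. Meanwhile, run the model with and without the connection.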